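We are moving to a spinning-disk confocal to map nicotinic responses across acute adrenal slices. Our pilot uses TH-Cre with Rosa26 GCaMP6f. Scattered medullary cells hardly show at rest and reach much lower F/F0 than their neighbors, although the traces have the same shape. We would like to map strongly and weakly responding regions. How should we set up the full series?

Consider switching to Sox10-Cre, and inspect labeling in several animals first, since the evidence is limited. TH-Cre labels chromaffin cells patchily, so your map could reflect indicator abundance. In faint cells, autofluorescence probably dominates F0, shrinking ratios severalfold while sparing kinetics.

For the pilot, plot peak F/F0 against background-subtracted baseline at matched settings and depth. Report dim cells separately, and check their expression with GFP staining before calling them weak responders. Sox10-Cre should label more uniformly, but it also targets glia in slices, so confirm chromaffin identity with tyrosine hydroxylase staining.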